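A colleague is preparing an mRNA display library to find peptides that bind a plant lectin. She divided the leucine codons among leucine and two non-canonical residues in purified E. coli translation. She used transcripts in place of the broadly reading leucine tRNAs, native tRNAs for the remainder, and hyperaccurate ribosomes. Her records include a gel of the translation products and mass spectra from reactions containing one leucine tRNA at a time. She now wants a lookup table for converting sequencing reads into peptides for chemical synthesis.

The lookup table cannot yet be trusted. A reaction containing one isoacceptor shows what it can read, but the library's composition depends on which wins when all are present. Her native tRNAs are likely to be stronger competitors than her transcripts and can occupy their codons through mismatches. Hyperaccurate S12 ribosomes exclude an anticodon G opposite a third-position A, yet allow a C there. A peptide synthesized from the table might thus differ from the one that bound the lectin.

The essential correction is to rebuild the leucine set entirely from transcripts. She should keep her ribosomes, since transcripts alone do not ensure clean reading.

To establish the table, she should load each transcript with its own leucine isotopologue in a separate reaction. She should then derivatize a sample of the pool, digest it with nuclease P1 and verify by mass spectrometry that the charged forms are present equally. Next comes one reporter translation for each codon, using about 5 µM of every tRNA at 37 °C for 30 minutes. Free leucine and leucyl-tRNA synthetase must be absent so that each label stays tied to one tRNA.

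Where products lie within four daltons, she should remove the natural isotope overlap. Dividing each corrected intensity by the total for all competitors gives that reader's share. Each codon is entered under its dominant reader, and the mass of a peptide combining those codons tests the entries together. A-ending codons deserve particular attention, and any codon that remains divided is best left out of the library.

Finally, she should recheck fidelity with the two non-canonical residues, starting at 10–15 µM per tRNA and moving a losing tRNA toward 30 µM. She should budget for a possible three- to fivefold drop in material. Little is known about other mixtures and ratios, so the table applies only to the recipe she verifies.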